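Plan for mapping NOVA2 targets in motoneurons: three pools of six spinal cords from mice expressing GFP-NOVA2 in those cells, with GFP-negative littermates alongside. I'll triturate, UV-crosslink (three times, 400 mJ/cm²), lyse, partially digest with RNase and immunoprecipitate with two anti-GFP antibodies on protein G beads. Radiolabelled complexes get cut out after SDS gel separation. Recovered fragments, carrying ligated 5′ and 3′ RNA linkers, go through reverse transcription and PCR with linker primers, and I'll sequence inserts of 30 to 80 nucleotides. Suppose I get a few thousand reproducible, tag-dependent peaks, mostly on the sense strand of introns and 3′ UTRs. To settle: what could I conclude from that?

A misleading map with clean littermate controls would require an artefact that travels with the tagged protein. One candidate is DNA recovered with nuclear GFP-NOVA2 and amplified by PCR. It would have to survive gel selection and acquire both linkers through ligations that favour RNA. Genomic DNA would also map to both strands, so it cannot plausibly explain thousands of predominantly sense-strand peaks.

Another step invisible to the littermates is trituration, when damaged motoneurons could release GFP-NOVA2 onto RNA from neighbouring cells before irradiation. To dominate the map, however, that diluted protein would have to yield more crosslinks than the concentrated protein remaining with its original RNA. This is unlikely, especially for intronic sites inside nuclei. Associations formed after lysis are not crosslinked and are largely removed by the SDS gel.

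A co-purifying RNA-binding protein could also give tag-dependent peaks, but it would need to survive washing and migrate within the excised region. A minor contribution is more plausible than a dominant one, and enrichment of NOVA's YCAY motif clusters would check this using the existing reads.

The peaks can therefore be read as sites of direct GFP-NOVA2 contact with RNA in motoneurons, mainly in pre-mRNA introns and 3′ UTRs. That pattern fits roles in splicing and 3′ UTR regulation. The map will favour well-expressed transcripts, and showing that a particular site regulates its transcript would require perturbing NOVA2 or the site.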